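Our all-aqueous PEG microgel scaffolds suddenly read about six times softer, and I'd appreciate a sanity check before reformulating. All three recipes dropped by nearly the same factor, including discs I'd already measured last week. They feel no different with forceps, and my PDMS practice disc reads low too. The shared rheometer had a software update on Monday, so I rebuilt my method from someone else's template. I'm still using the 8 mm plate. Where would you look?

I'd check the geometry in the borrowed template first. A common drop that includes PDMS points to the measurement, so don't reformulate.

Calculated shear modulus scales inversely with plate diameter to the fourth power, so a setting of 12 to 13 mm would make your 8 mm plate read five to seven times low. In compression, a 20 mm setting would give 6.25 times. Compare the diameter and stress and strain constants with last week's file. If they differ, you can recalculate your existing data.

If they match, rezero the gap and restore your old normal force, strain and frequency, since poor contact or slip also reads low. Then rerun the PDMS. If it's still off, ask the instrument manager to check the calibration with a standard oil.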